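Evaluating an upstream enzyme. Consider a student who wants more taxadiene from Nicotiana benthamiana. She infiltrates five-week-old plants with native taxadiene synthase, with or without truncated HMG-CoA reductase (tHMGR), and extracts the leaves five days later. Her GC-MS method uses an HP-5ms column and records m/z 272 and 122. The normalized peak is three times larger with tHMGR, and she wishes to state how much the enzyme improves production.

Selected ions measure a product only when nothing nearby yields the same ions. Here that condition fails. HMGR, particularly its truncated form, causes the leaf to accumulate an unidentified compound that emerges roughly 0.1 minute ahead of taxadiene and shares m/z 272, 257, 122 and 107. The combined peak can grow severalfold while taxadiene stays level. Replicates and internal standards offer no protection, since the treatment creates the extra signal.

The essential control is tHMGR without synthase, run beside empty vector, synthase alone and both enzymes together. Scan m/z 30–300 and overlay 272 and 122 with 218, 203, 175 and 147, which distinguish the host compound. Compare spectra across the peak with a taxadiene reference and the tHMGR-only extract.

Where both substances occur, alter the oven program or column until a mixture of the two single-enzyme extracts gives separate peaks. An improvement is established only when the separated peak increases, has taxadiene's full spectrum and depends on the synthase. If separation fails, the effect remains undetermined.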